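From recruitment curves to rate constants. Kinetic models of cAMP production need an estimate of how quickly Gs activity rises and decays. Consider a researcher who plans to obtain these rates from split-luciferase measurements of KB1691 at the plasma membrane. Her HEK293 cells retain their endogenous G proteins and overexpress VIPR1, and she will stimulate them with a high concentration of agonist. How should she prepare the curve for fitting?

VIPR1 couples to Gq/11 as well as Gs, and that affects which curve can be fitted. Under these conditions KB1691 reports an additional, Gq/11-dependent signal. Because this can be early and short-lived, a fit to untreated cells may mistake it for rapid Gs activation and decay. Adding another exponential term cannot establish which G protein produced which phase.

The separation must be made experimentally. Cells receive 1 µM YM-254890, a Gq/11 inhibitor, for 30 minutes at 37 °C and remain in it during acquisition. Controls receive 0.1% DMSO, and a known Gq/11 response confirms inhibition. Luminescence is sampled every 30 seconds for 5 minutes before and 30 minutes after agonist. For each pretreatment, the response is L/L₀ with agonist minus L/L₀ with vehicle, where L is luminescence and L₀ is the well's mean baseline.

The inhibited curve lacks any real regulation of Gs by Gq/11, and the model should state that limitation. Display both curves, but fit the Gs rates to the one recorded in YM-254890.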